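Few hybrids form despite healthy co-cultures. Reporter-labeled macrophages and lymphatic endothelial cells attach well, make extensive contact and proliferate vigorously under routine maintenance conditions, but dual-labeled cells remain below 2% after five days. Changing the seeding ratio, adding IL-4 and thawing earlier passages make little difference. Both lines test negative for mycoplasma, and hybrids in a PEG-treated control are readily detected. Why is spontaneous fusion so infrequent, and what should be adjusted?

The likeliest explanation is the serum in your maintenance medium. Well-fed macrophages and lymphatic endothelial cells proliferate but rarely fuse, and withdrawing serum can raise fusion severalfold or more, possibly by mimicking tissue stress. This applies to rodent cells and is less certain for human ones. The PEG control shows that detection works, but it bypasses the biological fusion machinery.

1. Use serum only for attachment. Seed both cell types overnight in 5 to 10% FBS, wash three times with DPBS, then keep them for five days in low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA and no serum or growth supplements. Omit hydrocortisone too, since it dampens macrophage activation, and check that each line survives alone in this medium. If not, try about 2% serum, though it may still suppress fusion.
2. Hybrids may form and then be diluted. They can divide slowly, so vigorous parents outgrow them. Count absolute hybrids per well daily. If numbers hold or rise while the percentage falls, harvest at 24 to 72 hours or restrain growth.
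3. An activating signal may be missing. IL-4 helps prime marrow-derived cells but adds little with RAW 264.7, so its failure does not mean your line cannot fuse. Try pretreating the endothelium overnight with 10 ng/mL TNF and washing it out, or culturing at 1 to 2% oxygen for 24 to 48 hours.
4. The macrophage line may fuse poorly. Test it alone at high density with IL-4, or with 50 ng/mL RANKL if it is RAW 264.7. If no multinucleated cells appear, try another stock or primary macrophages.

The quickest test is one plate comparing maintenance and serum-free medium, each with and without TNF pretreatment, in triplicate. Record hybrids, total cells and viability on days one, two, three and five. Image before harvesting, because large hybrids can be lost to strainers and singlet gates. Confirm that both reporters fill one cell with multiple intact nuclei, as starvation can kill endothelial cells and increase engulfment of labeled debris.

If nothing raises the count, accept the low rate, scale up and sort. PEG or electrofusion is a reasonable fallback when the aim is to obtain hybrids rather than study how they arise.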